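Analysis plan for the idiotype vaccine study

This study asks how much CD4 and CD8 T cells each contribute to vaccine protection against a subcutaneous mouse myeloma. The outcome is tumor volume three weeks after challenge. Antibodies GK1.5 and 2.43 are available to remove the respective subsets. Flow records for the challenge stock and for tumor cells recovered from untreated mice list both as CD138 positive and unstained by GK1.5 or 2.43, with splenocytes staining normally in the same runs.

We will use conventional antibody depletion. That approach can conceal a protective subset when the tumor itself bears the target, because the antibody may slow growth as immunity is lost. Here, neither depleting clone binds the myeloma, either in the stock or after growth in mice, so no alternative design is required.

1. We will randomize mice to vaccine or control and, within each arm, to anti-CD4, anti-CD8 or matched isotype. Each antibody condition will thus have its own unvaccinated baseline.

2. Antibody treatment will begin two days before challenge. The starting anti-CD8 schedule will be 100 µg every other day for two weeks, then weekly. Anti-CD4 dosing will be set in a short pilot, and isotype dosing will be matched.

3. We will measure depletion in blood with staining clones that the injected antibodies do not block, and adjust doses if either subset persists or returns.

4. Staff unaware of group assignments will measure the tumors. Rules for undetectable tumors and for animals reaching humane endpoints early will be fixed before challenge.

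5. We will check that depleted, unvaccinated mice grow tumors well above the detection limit, so that there is room to observe protection.

6. For each antibody, we will calculate P = mean log volume in controls − mean log volume in vaccinated mice.

7. Each subset's contribution will be P(isotype) − P(depletion). Its 95% confidence interval will come from the vaccine-by-antibody interaction in a linear model of log volume.

8. An interval wholly above zero will be reported as evidence that the subset contributes. A narrow interval around zero, with depletion confirmed, will mean that the subset is largely dispensable from challenge onward. A wide interval spanning zero will be reported as inconclusive. Because depletion follows vaccination, these conclusions will not extend to priming.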